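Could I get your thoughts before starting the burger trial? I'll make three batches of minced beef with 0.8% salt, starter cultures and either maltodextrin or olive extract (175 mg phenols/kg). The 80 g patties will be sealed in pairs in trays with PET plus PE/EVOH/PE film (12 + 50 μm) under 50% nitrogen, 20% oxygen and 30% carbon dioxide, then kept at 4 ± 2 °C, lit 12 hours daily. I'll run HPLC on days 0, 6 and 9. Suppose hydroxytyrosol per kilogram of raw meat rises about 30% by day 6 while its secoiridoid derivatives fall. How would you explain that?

The two trends fit together chemically, because olive secoiridoids such as oleacein and oleuropein aglycone contain hydroxytyrosol joined through an ester bond. Cleaving that bond lowers the derivatives and releases the free phenol. Six days in moist, mildly acidic meat gives time for this, with meat or microbial esterases plausibly helping.

Since your results are per kilogram, I did consider whether drying could produce the rise. A 30% increase would require the patties to lose about 23% of their mass, or roughly 18 g each. In sealed barrier trays at 4 °C, the headspace saturates quickly and little water escapes. Condensation and drip might remove a few percent, as a rough estimate, which is far too little. Drying would also concentrate the secoiridoids, whereas yours fall.

Oxidation is the other consideration, given 20% oxygen, light and haem iron. It probably accounts for some secoiridoid loss, but it also consumes hydroxytyrosol, so it would tend to make the measured rise an underestimate of the amount released.

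I would explain the result as hydrolysis of the extract's secoiridoids during storage, releasing hydroxytyrosol faster than it is oxidised or bound to protein up to day 6. Compare the changes in moles, expecting the precursor loss to equal or exceed the hydroxytyrosol gain. The design will not separate enzymatic from purely chemical hydrolysis, so I would not credit the starters specifically. By day 9, hydroxytyrosol may level off or fall as its precursors run down.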